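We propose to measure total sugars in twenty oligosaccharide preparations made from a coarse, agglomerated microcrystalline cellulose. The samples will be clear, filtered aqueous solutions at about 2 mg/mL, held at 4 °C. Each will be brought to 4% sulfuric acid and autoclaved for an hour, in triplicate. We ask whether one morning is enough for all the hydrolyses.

The starting material gave me pause, because a reagent can leave the inside of a compact solid untouched. Enzyme applied to intact bacteria, for instance, probably misses sheltered parts of their walls. Some coarse celluloses similarly give too little glucose after an hour in concentrated acid, probably through slow penetration.

However, that requires a solid to penetrate, and these analytes are already dissolved. Acid will reach every chain on mixing, whatever powder it came from.

I support the schedule, provided that the autoclave holds all sixty tubes and their standards. Acidify as proposed, heat for an hour at 121 °C, and correct with the usual sugar recovery standards.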